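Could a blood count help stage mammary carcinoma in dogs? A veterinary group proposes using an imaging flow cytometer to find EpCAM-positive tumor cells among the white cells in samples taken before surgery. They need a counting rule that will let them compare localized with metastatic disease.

Count without excluding on CD45. In people, circulating tumor cells total N + P, where N lack CD45 and P carry it. A CD45-negative gate returns only N, so check for P in dogs.

Marking leukocytes instead with canine-validated counterparts of a CD3/CD14/CD16/CD19/CD20/CD56 cocktail leaves N + P − L, where L represents cocktail-positive tumor cells. Some human tumor cells bear CD3, CD14 or CD16, so L cannot be assumed zero.

Therefore, retain cocktail-positive, EpCAM-positive events separately. Inspect both groups' images, ideally profiling copy number in sorted counterparts, and tally candidates above healthy-dog background by CD45 status.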